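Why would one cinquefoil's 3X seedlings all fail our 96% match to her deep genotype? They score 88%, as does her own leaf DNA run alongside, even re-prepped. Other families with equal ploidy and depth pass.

Since she fails against herself, 88% is no evidence of outcrossing. The cutoff probably doesn't suit her: some genotypes have much higher background error than their relatives, even with the same ploidy, depth and kit, for reasons that aren't clear.

To exclude a swapped or mixed deep sample, compare her two leaf preps. Unusually poor agreement points to her own noise. If they agree normally, check the ploidy setting, assembly version and filters, then resequence her from a verified plant. Downsampling her deep reads to 3X tests the pipeline but misses variation between libraries. If mismatches are mostly heterozygotes read as homozygotes, use genotype likelihoods.

If the reference holds, set family thresholds from several 3X leaf replicates, scoring her homozygous and heterozygous sites separately. Leave a little slack at heterozygous sites, since real clones can score below replicates. Seedlings passing both provisionally count as clones, while failing only at heterozygous sites suggests selfing. A few replicates give only a rough cutoff, so confirm apomixis by flow cytometry on her seeds.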